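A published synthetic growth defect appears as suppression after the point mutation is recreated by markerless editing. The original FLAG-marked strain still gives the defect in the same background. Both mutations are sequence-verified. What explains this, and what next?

Most likely, the FLAG tag or its accompanying marker contributes to the published defect. A tag can impair the protein, and a cassette can alter expression of the gene or its neighbor, masking a mutation that suppresses on its own. Less likely, one strain carries a second mutation, which sequencing the edited site would miss.

1. Compare wild type and point mutant, each with and without the identical FLAG and marker construct, both alone and with the interacting mutation. Use two or three independent isolates on the same plates. If tagged wild type gives the defect, the construct is responsible. If only the tagged mutant does, the construct and mutation probably act together.
2. Backcross both strains and check whether each phenotype follows the locus. Make double mutants fresh, because sick strains quickly acquire suppressors. If crossing is impractical, revert the point mutation in each strain.
3. If the construct is implicated, remove the tag and marker separately, and compare protein levels using an antibody to the native protein, if available. If it isn't, sequence both genomes and check for aneuploidy.

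For now, the markerless allele is the better guide to what the substitution does, provided independent isolates agree and reversion abolishes suppression. Once you have the comparison, contact the authors and ask whether their control carried the same tag and marker.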